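Anyone restoring DNA methylation in mutant marrow cells would assume that empty-vector controls stay where they began. From my reading, they regain some methylation if they retain working DNMT3A, probably because growth factors keep that enzyme plentiful. The added gene then has less left to repair. I take from this that withholding a treatment doesn't stop cells from providing its equivalent.

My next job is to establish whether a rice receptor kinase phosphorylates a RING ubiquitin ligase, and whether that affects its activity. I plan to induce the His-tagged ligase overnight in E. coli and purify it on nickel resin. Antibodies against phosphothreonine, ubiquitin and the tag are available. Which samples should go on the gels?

The cells with their own enzyme are, in my case, the bacteria. A ligase without any kinase domain can come out of them carrying enough Ser/Thr phosphate to be active, probably put there by host kinases. That rests on one protein, but if mine behaves similarly, my no-kinase lane will be dark and I'll underrate the rice kinase. Radiolabel would clear the background yet still miss filled sites.

Unlike the marrow cells, purified ligase has left the source behind, so I can reset it. I'll dialyze it, reserve some, and treat with lambda phosphatase and 1 mM MnCl₂ for two hours at 30°C. I'll remove the phosphatase by repurification, since heat or EDTA could wreck the zinc-binding RING. Then comes an hour with 0.2 mM ATP and active or dead kinase. The gels get untreated, mock, dephosphorylated and rephosphorylated ligase, plus the dead-kinase control, and I'll credit phosphate with activation only if signal and activity drop together and recover together.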